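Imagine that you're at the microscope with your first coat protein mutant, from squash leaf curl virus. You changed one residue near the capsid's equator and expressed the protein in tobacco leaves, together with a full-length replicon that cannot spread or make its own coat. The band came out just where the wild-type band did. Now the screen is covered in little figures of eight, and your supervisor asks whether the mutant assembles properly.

Look at the waist before you answer. Think of two soap bubbles that have joined, with a flat wall between them. A true geminate looks like that, with a straight line running right across. Now think of two marbles touching. That is a double, two complete shells, probably held together by shared DNA. Give it full-length DNA, and a protein that cannot make the bubbles may still fill your screen with marbles.

Doesn't the band reassure you? It supports DNA packaging, but bubbles and marbles contain similar proportions of protein and DNA, so they float together.

So prepare wild type the same way, hide the labels, and tally geminates, doubles and singles, keeping uncertain ones apart. Only the straight, full-width junction counts as geminate. Divide geminates by all three classes combined, and then by the pairs alone. If only your control has geminates, your mutation disrupts the interface.

Few mutants have been examined this way, so check unclear waists by comparing class averages with a known structure.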